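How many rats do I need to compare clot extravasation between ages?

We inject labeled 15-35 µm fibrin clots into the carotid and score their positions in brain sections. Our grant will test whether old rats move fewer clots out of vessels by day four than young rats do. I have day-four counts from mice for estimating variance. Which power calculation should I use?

Change the endpoint before calculating power. In rats, clots this small can vanish from vessels and parenchyma within a day, leaving your day-four proportion undefined at any sample size.

Evidence is thin, so pilot both ages at 0, 1, 3, 6 and 24 hours. Add a low, known dose of contrasting polystyrene beads and exclude animals with few or none. Divide each clot-to-bead ratio by the time-zero ratio, choose a time with enough clots left, and estimate variance there. If day four is essential, power the study on bead extravasation and limit your claims to beads.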